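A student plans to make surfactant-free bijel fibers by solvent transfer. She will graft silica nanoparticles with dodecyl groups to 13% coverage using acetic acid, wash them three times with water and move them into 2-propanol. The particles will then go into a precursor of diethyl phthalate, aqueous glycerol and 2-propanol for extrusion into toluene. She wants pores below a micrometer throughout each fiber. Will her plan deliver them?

**1. What pore size should she expect?**

She should expect uneven pores reaching about 10 µm. Three washes sound thorough, but they leave the dispersion near pH 3. The same particles give pores roughly ten times smaller when brought to pH 8 before they enter the alcohol.

**2. Could contact angles tell her whether pH matters?**

No. Angles on dried films barely move between pH 3 and 9, even though the fibers change greatly. My bet is that the particles gain negative charge at higher pH and keep it in the alcohol, though I wouldn't rule out sodium ions, loss of acid or aggregates coming apart. She should judge by confocal images taken from center to edge, since a fine rim can surround a coarse core.

**3. What should she change?**

She should add 0.1 M NaOH to the washed aqueous dispersion, going slowly because silica dissolves above pH 10. At her 13% grafting, pH 7 still leaves large central pores. She should stop at pH 8, then centrifuge and redisperse twice in 2-propanol.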